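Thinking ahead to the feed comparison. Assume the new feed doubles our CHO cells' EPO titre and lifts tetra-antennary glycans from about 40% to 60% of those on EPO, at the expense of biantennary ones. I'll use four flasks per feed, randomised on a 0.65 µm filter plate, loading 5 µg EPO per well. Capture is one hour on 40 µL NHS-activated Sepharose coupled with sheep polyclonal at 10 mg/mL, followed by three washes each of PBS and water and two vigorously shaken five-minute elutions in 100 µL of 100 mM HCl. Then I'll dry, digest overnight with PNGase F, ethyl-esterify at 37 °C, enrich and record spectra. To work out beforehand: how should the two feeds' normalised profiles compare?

Loading 5 µg of EPO per well removes the titre difference before capture. Each well receives roughly 0.17 nmol of EPO, carrying 0.5 nmol of N-glycans. The beads hold about 400 µg of antibody, equivalent to 2.7 nmol of IgG or just over 5 nmol of binding sites. That is a nominal thirtyfold excess, so saturation is unlikely even if most sites are inactive, and both feeds place the same demand on the resin.

The antibody also carries roughly 5 nmol of mainly biantennary glycans, ten times the amount on the EPO, so leakage during elution deserves an estimate. Losing 0.1% would add about 5 pmol, or 1% of the EPO glycans at full recovery. Even a 1% loss would only turn 40% and 60% into approximately 36% and 55%. Halving the gap would take about 10% leakage, or 5% if only half the EPO were recovered. NHS coupling forms amide bonds, often several per antibody, and neither these nor the interchain disulfides break appreciably during ten minutes in 100 mM HCl. The washes remove loose antibody, and the filter retains the much larger beads. Leakage on the scale needed is therefore implausible, and a beads-only blank would reveal any trace contribution.

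Acid could also remove sialic acids, but extensive hydrolysis takes roughly an hour near 80 °C, compared with minutes at room temperature followed by drying here. Any small loss would leave the antenna count unchanged.

The normalised profiles should therefore show the real shift, with tetra-antennary glycans rising from about 40% to about 60%, biantennary glycans falling by about 20 percentage points, and the remainder changing little. Mass-dependent response may offset the exact percentages somewhat, but should preserve the direction and approximate size of the change. The doubled titre will not appear in these profiles.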